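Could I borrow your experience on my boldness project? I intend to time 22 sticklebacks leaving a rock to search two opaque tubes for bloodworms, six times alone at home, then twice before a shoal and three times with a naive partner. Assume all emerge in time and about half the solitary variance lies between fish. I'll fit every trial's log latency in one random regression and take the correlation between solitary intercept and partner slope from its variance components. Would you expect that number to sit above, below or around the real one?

I'll follow a latency from the rock to the model. Every fish emerges, so no slow trials are lost or piled up at a ceiling. Each time is logged and enters individually, and the model divides its variation among the fish's solitary level, its response to company and trial noise.

My first worry is regression to the mean. With half the solitary variance between fish, a six-trial mean has a reliability of about 0.86. If I subtracted that mean from the partner mean, its error would enter baseline and change with opposite signs, pushing their correlation negative. Here, though, that noise goes into the residual, and the correlation comes from the variance components, so the artefact is already accounted for.

My other concern is that 22 fish with three partner trials each give limited information about slope variance. If fish respond very similarly, the estimate could hit plus or minus one, but this chiefly costs precision.

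I would expect your number to sit around the real one, with a wide interval. Code solitary trials as the reference, give shoal and partner trials separate terms, let residual variance differ by context if needed, and report a profile or bootstrap interval.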